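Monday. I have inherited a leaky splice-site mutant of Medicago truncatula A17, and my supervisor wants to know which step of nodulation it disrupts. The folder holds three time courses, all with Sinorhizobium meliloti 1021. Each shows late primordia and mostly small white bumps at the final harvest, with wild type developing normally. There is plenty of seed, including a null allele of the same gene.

I should run 1021 alongside S. medicae WSM419 before naming any step. Strain 1021 is the less effective partner for A17, and a poor partner can make a leaky allele look as though it fails earlier and more severely, concealing later defects. The healthy controls cannot rule that out, and three repeats only describe the same pairing three times.

First, I will inoculate wild type, the splice mutant and the null in parallel with each strain at equal density. The null may fail with both.

Around day 3, I will score root hair curling and infection threads using lacZ-marked bacteria. Threads need their own inspection because they can be abnormal even when primordia are punctual.

Around days 4, 10 and 18, adjusted to my wild type's pace, I will tally primordia, white nodules and pink nodules separately. The decisive analysis is to compare mutant with wild type within each strain, then test whether that gap differs between strains.

At about three weeks, I will measure acetylene reduction as nanomoles of ethylene per milligram of nodule per hour. The pink proportion goes beside it, since a few good nodules can fix almost normally while the rest stay white.

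At about four weeks, I will section pink WSM419 nodules and look for too few uninfected cells, disorganized symbiosomes and excess starch. I must also reserve plants for shoot dry weight at about eight weeks.

Defects present with both partners get attributed to the allele under my conditions, and those that shift get labeled strain-dependent. The evidence for this strain effect is narrow and its mechanism is unknown, so my own comparison must show whether it matters here. For now, I can write only that primordia were delayed with 1021, a suboptimal partner, and that the general stage remains open.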